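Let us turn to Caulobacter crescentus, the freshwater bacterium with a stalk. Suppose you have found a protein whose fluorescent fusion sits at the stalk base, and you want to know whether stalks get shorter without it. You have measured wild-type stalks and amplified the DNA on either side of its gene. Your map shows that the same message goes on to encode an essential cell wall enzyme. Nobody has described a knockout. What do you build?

Build two alleles from those arms: an in-frame deletion, and a replacement with a resistance cassette transcribed the same way as the operon. Give the cassette its own promoter, leave off any terminator, and spare the enzyme's ribosome-binding site and start codon.

Why bother with two? You learned that in-frame deletions protect the neighbors, and they do preserve translational coupling. But coding DNA can also contain promoters and affect RNA stability. Lose those functions, and the wall enzyme may run short. Your plates then show only wild type, although your protein is dispensable.

The cassette may keep transcription going. I say "may" because the idea comes from a single locus in another genus, and the mechanism is untested. So measure the enzyme's transcript yourself.

For the marked allele, keep the antibiotic in the counterselection plates, confirm that the vector and intact gene are gone, and never excise the cassette. Prefer the unmarked mutant if you get it with normal downstream expression. Finally, since wall synthesis also shapes stalks, believe your phenotype only when the target alone restores them.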